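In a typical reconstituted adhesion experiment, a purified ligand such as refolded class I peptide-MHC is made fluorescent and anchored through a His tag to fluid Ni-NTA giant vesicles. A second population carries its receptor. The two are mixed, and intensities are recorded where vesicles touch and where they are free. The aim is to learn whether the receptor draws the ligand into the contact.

Two unresolved membranes add their light. Without trapping, background-subtracted intensities therefore satisfy

R = I(contact) / [I(free A) + I(free B)] = 1.

Any bond across the gap retains diffusing molecules and raises R, including a bond between two ligands. Thus R above 1 cannot identify the binding partner. Evidence from one laboratory indicates that labeled, refolded class I complexes accumulate unaided, whereas many similarly anchored proteins do not.

It follows that the baseline must be measured, even without a known homophilic interaction. Determine R for ligand alone at identical loading, then label the populations differently and score mixed pairs separately.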